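A collection step misleads when what it leaves behind is rich in the thing being measured.

Toxicologists rank fibres by the immune cells they can wash from mouse lungs. A very damaging fibre can look mild, possibly because cells remain stuck in congested regions that the fluid barely reaches.

Soil scientists rinse separating salts from mineral fractions and lose carbon with the rinse, probably as dispersed particles and dissolved matter. Soils lose different amounts, which shifts comparisons between them.

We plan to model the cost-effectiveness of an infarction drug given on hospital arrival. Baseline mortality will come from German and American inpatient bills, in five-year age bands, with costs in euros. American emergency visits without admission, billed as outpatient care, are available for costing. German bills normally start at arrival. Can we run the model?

The baseline depends on a collection step that can miss the earliest deaths.

| Part | Lung | Soil | Model |
|---|---|---|---|
| Step | Washing out | Rinsing | Inpatient billing |
| Missed | Trapped cells | Carbon | Emergency deaths |
| Reads low | Inflammation | Mineral pool | American mortality |

The model would understate American risk, and make Germany look worse for recording more completely. Billing decides which early deaths count, so align the inputs first.

Add American deaths without admission, with infarction listed first, to both deaths and cases in each age band. Do not add onward transfers or people released alive. Excluding same-day stays in both countries also aligns a comparison, but here it would discard deaths that the drug is meant to prevent, so use the emergency records.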